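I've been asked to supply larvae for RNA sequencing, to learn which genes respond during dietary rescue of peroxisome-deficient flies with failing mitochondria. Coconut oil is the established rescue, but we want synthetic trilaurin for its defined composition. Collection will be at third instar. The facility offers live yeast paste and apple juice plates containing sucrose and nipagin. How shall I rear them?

I'm swapping a mixture for a purified component and assuming that the benefit will carry over, on a base that itself strains the defective system. A background burden that is tolerable beside one preparation may be intolerable beside another, if the second brings a little toxicity with it.

The burden here is nipagin, which can damage mitochondria. In this kind of mutant it can abolish the survival benefit of synthetic fat, probably because the two stresses combine. I don't know what that does to transcripts, but I could easily sequence unrescued animals and label their stress response a signature of recovery.

The oil's success on nipagin plates therefore doesn't qualify those plates for trilaurin. Before collecting any RNA, I'll run a survival pilot on fresh agar with and without the preservative. Mutants and healthy controls will each get plain paste, trilaurin or 5% oil, in five groups of 25 first instars per condition. I'll log microbial growth too, since omitting an antifungal may change it. I'll sequence only from a medium on which trilaurin yields more mutant adults than the matching plain paste does.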